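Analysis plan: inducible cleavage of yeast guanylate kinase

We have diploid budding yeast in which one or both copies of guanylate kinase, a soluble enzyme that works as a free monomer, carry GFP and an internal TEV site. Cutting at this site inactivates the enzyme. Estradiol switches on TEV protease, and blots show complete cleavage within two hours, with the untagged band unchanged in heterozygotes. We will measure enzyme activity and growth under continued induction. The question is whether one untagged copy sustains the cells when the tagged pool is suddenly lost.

We will analyze this as an ordinary rescue experiment. An untagged copy can fail to protect against sudden removal when the target is a scaffold in multivalent complexes, possibly because extracting some members unsettles the others. Such cases call for immediate sampling and a search for effects in neighboring cells. This enzyme works as a free monomer, so cutting one molecule leaves the next one functional, and the genetic expectation applies.

1. We will grow untagged, heterozygous and fully tagged strains to early exponential phase, using independent cultures as replicates. The untagged strain will also carry the protease, to reveal any cost of expressing it.

2. We will split each culture between estradiol and vehicle, giving every induced sample its own reference.

3. At two hours, we will confirm cleavage by blot and assay lysates within the linear range of the reaction. Remaining activity will be the induced rate divided by the vehicle rate, each normalized to total protein. If both alleles contribute equally, heterozygotes should retain about half.

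4. We will follow optical density under continued induction and take growth rate as the slope of its natural logarithm against time. Relative growth will be the induced slope divided by the vehicle slope.

5. We will verify that induction impairs growth in the fully tagged strain. Without that result, healthy heterozygotes could merely reflect incomplete inactivation.

6. We will compare relative growth between heterozygous and untagged strains, reporting the difference and its confidence interval against a margin chosen beforehand.

If heterozygotes stay within that margin while fully tagged cells slow or stop, we will conclude that the untagged copy is sufficient. Intermediate growth with about half the activity will be read as a dosage effect.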